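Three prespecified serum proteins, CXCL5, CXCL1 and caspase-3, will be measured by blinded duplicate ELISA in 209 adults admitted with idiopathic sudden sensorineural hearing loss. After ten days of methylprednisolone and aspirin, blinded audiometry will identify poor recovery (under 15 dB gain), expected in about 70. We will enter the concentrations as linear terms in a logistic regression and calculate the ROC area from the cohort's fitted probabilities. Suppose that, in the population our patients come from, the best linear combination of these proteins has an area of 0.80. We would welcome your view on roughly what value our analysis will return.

Fitting and scoring a model on the same patients rewards it for chance patterns, so some optimism is expected. Its size depends on how much freedom the model has relative to the information available. Here about 70 poor recoveries and 139 better ones support three slopes, giving roughly 23 events per predictor. The proteins are prespecified, with no search over markers, cut-offs or interactions.

Under a rough normal approximation, an area of 0.80 corresponds to a group separation of 1.19 standard deviations, or a squared separation of 1.42. Fitting three predictors adds approximately 3 × (1/70 + 1/139), or 0.06, to that squared value, with a little more from estimating the covariance. This raises the area by only about 0.005 to 0.01. Inflation would have to approach 0.05 to alter the interpretation, which would take many more predictors or far fewer patients.

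Ordinary sampling variation is larger. With these group sizes, the standard error of the area is roughly 0.03 to 0.035, several times the optimism. ELISA imprecision could push the result downward, but duplicate errors of around 5 to 10% are usually small beside between-patient differences, so the loss should be slight for concentrations within the assay range.

The analysis should return an area of about 0.80 to 0.81, with roughly 95% of such cohorts falling between 0.74 and 0.87. Bootstrap correction would probably subtract about 0.01, and the fitted equation should achieve around 0.79 in new patients from the same population.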